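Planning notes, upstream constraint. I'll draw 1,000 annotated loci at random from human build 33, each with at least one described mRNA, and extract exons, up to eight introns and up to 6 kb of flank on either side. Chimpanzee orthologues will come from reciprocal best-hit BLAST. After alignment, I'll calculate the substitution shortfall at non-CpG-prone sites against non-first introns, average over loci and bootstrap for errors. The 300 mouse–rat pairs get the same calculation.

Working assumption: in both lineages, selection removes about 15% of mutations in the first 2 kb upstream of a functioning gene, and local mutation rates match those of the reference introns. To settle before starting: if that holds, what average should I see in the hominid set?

One described mRNA doesn't guarantee a functioning gene, so a random draw from build 33 may include some transcribed pseudogenes or spurious annotations. Their upstream regions would contribute roughly zero shortfall and pull the average down in proportion to their number. If 5% of loci were like this, 15% would become about 14%, and even 10% would leave 13.5%. Halving the signal would require half the set to be nonfunctional, which is implausible for mRNA-supported loci with introns. The sampling can stay as it is.

Low divergence affects precision. At roughly 1% divergence and a little over 1,000 usable upstream sites per locus, I expect around ten substitutions each, or about 10,000 overall. Single loci will be noisy, but pooling observed and expected counts across loci should give a standard error of roughly one to two percentage points.

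If the working assumption holds, I should see a hominid average close to 15%, clearly above zero and similar to the rodent value.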